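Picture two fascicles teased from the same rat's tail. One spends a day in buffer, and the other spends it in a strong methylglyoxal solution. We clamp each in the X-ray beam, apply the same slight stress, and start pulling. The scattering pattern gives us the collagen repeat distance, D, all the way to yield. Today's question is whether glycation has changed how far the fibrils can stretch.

You will want to calculate percentage strain, so try some imaginary numbers. One fibril goes from 67.5 to 70 nanometres, which is 3.7 percent. The other goes from 66 to 70, which is 6.1 percent. That looks impressive, yet they finished in the same place! Methylglyoxal really can shorten the starting repeat by one or two nanometres, much of a native fibril's range before yield.

So always compare starting periods before you normalise. If they barely differ relative to that range, carry on with strain. If they do differ, put absolute D on your horizontal axis and fibril stress on the vertical. Across replicates, compare D at yield, defined the same way each time. For stiffness, take the steepest smoothed slope, in megapascals per nanometre.

Then do the bookkeeping: extra extension equals the change in yield period minus the change in starting period. Give each a confidence interval, and quote percentages afterwards.

Our knowledge here comes from limited work at very high doses. In aged or diabetic tendon, measure the shift yourself.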